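When does cleaning a sample change the answer?

Spinning the cloudiness out of a juice extract makes it easier to read in a photometer. It also lowers the measured phenolic content, probably because some reactive compounds ride down with the particles before the reagent can reach them.

Deleting genome positions with missing data makes a tidier table. Yet the gaps fall most often where individuals differ, so the tidy table has lost much of the variation that it was built to measure.

Cleaning misleads when the nuisance and the signal travel together.

Exercise.

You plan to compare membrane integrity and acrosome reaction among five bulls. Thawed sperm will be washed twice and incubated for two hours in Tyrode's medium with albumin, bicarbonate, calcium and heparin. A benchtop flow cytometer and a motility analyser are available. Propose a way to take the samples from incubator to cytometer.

Solution. Cytometry needs separate cells, so aggregates are the nuisance that one is tempted to remove. Like the particles and the incomplete positions, they may hold more than their share of the signal. Capacitating stallion sperm clump preferentially when alive and motile, and excluding them lowers apparent integrity by 20–30 points while raising total acrosome reaction. Suspect this in bulls too, where it could penalise the liveliest ejaculates.

A geneticist can tolerate gaps, but you cannot simply admit clumps, since each registers as one event. The live sperm must be freed after their viability is recorded. Use fixable dye for 30 minutes, then 2% paraformaldehyde. Wash, give ten minutes in 1% Triton X-100, wash, and stain with FITC-PSA in Accumax. This stallion recipe needs validating in cattle: microscopy should show single cells, and percent intact should lie near or above total motility.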